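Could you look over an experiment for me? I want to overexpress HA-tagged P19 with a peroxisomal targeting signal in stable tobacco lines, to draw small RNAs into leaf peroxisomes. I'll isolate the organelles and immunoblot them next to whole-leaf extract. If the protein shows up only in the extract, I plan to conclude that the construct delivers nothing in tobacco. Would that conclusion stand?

A fraction blot records the protein present at isolation, which need not reflect RNA delivered. In Arabidopsis, HA-tagged carriers can deliver small RNAs yet barely register in peroxisomes. For tobacco that is a risk to check, so your blot alone won't suffice. Isolate peroxisomes from lines with and without the signal, match their marker content, and probe for a cargo both lines contain. Load more protein for the fusion than for the marker. Finding neither protein nor cargo leaves import unproven. If cargo arrives only with the signal, keep the construct.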